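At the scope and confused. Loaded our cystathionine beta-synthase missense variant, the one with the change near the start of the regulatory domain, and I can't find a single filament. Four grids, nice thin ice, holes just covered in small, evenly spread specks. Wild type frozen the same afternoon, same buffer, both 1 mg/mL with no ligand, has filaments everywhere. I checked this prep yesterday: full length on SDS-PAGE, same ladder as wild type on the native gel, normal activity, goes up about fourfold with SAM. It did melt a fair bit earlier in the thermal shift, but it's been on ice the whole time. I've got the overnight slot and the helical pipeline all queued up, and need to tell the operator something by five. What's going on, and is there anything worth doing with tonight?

My best bet is that the substitution weakens the filament contact, and the specks are mostly intact dimers. Tell the operator you'll keep the slot, but switch to single-particle collection.

Check your residue on the filament structure, since the start of the regulatory domain packs against the neighbouring dimer. A change there plus earlier melting points to weak assembly, though a destabilised domain also melts early. Your other checks can't exclude this: dimers are active and respond to SAM, and a ladder only demonstrates short oligomers.

Tonight, collect 300 to 500 movies from your best grid, blob pick at about 70 to 140 Å with a box around 250 Å, and run live 2D classification. Add a larger pick and box for tetramers, and impose no helical symmetry. A dimer is about 120 kDa, so intact ones should give recognisable classes. If they do, collect all night. If you get only shapeless blobs, the protein is probably damaged, and the time is better spent on wild type.

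Freezing damage remains possible, since a less stable protein is more vulnerable at the air-water interface, however cold you kept it. Before five, look in thicker ice and along the hole edges. If you can, also negative stain both proteins, diluted to about 0.02 to 0.05 mg/mL just before application. Variant filaments in either place point to freezing damage. If only wild type shows them in stain, that supports weaker contacts. Clipping since yesterday is less likely, but a quick gel would reveal the roughly 45 kDa core.

If you can refreeze, try 3 to 5 mg/mL with about 4 mM CHAPSO added just before blotting, and aim for slightly thicker ice. That tackles both surface damage and weak assembly. Screen 0.5 mM SAM separately, checking for precipitation first, as it rearranges the regulatory domains and may give some short filaments. If protein is short, use graphene oxide or thin carbon at about 0.1 to 0.2 mg/mL. The fallback is crosslinking with 0.05% glutaraldehyde for ten minutes on ice in amine-free buffer, quenched with Tris. Treat wild type alongside, and add your helical plan only if filaments appear.

Either way, take a few hundred wild-type movies as a matched control, and don't call the variant filament-deficient until SEC-MALS or another solution measurement agrees.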